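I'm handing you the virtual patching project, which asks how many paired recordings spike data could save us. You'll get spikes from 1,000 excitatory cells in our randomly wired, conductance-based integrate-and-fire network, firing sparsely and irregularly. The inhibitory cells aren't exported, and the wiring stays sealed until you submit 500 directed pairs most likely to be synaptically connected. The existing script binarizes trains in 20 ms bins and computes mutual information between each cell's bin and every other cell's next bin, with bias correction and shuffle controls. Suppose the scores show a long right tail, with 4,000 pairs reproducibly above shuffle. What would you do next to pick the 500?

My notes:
I could sort the 4,000 by score and submit the top 500, but I only get one submission, so I need to know what puts a pair in that tail. Sampling noise among roughly a million directed pairs could supply thousands of hits, though hardly the same ones repeatedly. Firing-rate bias is largely handled by the correction and shuffles. I accept that the dependence is real.

Whether it is synaptic is less clear. Two-step excitatory chains should be weak with sparse firing, since they multiply two small transmission probabilities. Shared input bothers me more. Cells receiving the same inhibitory neurons are silenced and released together, and that covariation can last long enough to span adjacent 20 ms bins. It would reproduce and beat a shuffle without any connection between the pair. Conditioning on the other exported cells cannot reliably remove it, because the inhibitory spikes are missing. Random wiring limits the overlap but does not abolish it.

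The binning also throws away my best evidence. A direct excitatory synapse should raise the target's firing probability within a few milliseconds, especially when background conductance shortens the membrane time constant. With a 2 ms lag, about nine in ten such spike pairs land in the same bin, which the script never compares. Mutual information also ignores sign, so suppression scores too. The tail could therefore favor slow shared fluctuations while missing many real connections.

I will go back to the spike times and compute cross-correlograms at about 1 ms resolution for all pairs, including those outside the 4,000. I will rank each direction by its narrow excess at short positive lags, scaled by counting noise, over a jittered baseline that preserves slow covariation. Before taking the top 500, I will exclude peaks that straddle zero symmetrically, since those suggest common drive. I think this is very likely to beat the existing ranking, though the actual hit rate will depend on synaptic strength and how many spikes I have.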